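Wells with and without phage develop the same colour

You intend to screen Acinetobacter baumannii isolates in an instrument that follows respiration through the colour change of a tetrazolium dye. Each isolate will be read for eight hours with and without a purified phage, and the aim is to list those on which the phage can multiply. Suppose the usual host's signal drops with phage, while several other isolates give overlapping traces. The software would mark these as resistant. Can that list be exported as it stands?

**What the traces leave open.** The dye reports bacterial activity and does not count phage. In A. baumannii, lawns miss some hosts, and on capsule-defective mutants a phage can build up over days without slowing early growth. If a short dye assay shares that blind spot, the list will include true hosts. Check the flagged isolates by passage in broth.

**What to do.**

1. Obtain an indicator strain that gives countable plaques with this phage. Your propagation host may not qualify, and negatives cannot be interpreted without one.
2. For every flagged isolate, start three tubes with 6 ml LB, 60 µl of overnight growth and a final phage concentration of 10^4 plaque-forming units (PFU)/ml.
3. Alongside them, run the phage without cells, the isolate without phage, and the phage on its usual host.
4. Give all tubes three days at 37°C and 180 rpm, carrying one part in a hundred into fresh LB each day.
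5. Treat the day-three samples with chloroform, substituting filtration for a chloroform-sensitive phage, and count on indicator lawns.

**Reading the counts.** After two transfers, the starting phage contributes at most around 1 PFU/ml. Replace the software's label with "replicates in liquid" when titres are far higher than this and the cell-free tube, and the isolate alone produces no plaques. This does not show that the phage controls growth. For that, compare ten-hour optical density curves at 600 nm with and without one PFU per cell, and look out for clumping.

**"Is this check dependable enough to overrule the instrument, and what if it goes wrong?"**

Yes, a controlled positive overrules it, because you have recovered newly made phage. Passage exposes overlooked hosts for several phages among clinical A. baumannii isolates. Many pairs still come out negative, and that finding applies to the conditions tested. If only one tube amplifies, suspect a mutant or contaminant and repeat from the original stock. If the isolate alone produces plaques, use PCR to identify the test plaques. If the phage fails even on its usual host, check the stock, indicator and chloroform step, then rerun. If it thrives there and disappears with the isolate, export that pair as "no infection detected".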